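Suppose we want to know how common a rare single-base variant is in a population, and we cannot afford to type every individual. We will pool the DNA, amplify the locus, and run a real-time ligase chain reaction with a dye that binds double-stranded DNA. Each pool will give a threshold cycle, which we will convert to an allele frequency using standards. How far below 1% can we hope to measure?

Each threshold cycle comes from fluorescence collected during a brief hold in every cycle. Pure wild-type DNA eventually gives signal too, and that background sets your floor. In the EvaGreen assay for sheep PRNP V136, holding for 40 seconds instead of 30 brings background about two cycles forward and makes detection and quantification limits roughly three times worse. Efficiency stays the same, so the slope won't warn you. This isn't established for other assays, but avoiding it costs almost nothing. When you hunt rare alleles, program the shortest read hold your instrument reliably supports.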